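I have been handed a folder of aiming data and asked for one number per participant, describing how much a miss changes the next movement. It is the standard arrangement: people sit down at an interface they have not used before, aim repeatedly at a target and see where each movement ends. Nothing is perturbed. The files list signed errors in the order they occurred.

What produced these errors? At first, people were working out the interface, and only later were they responding to their own variability. I was asked about the second process. If I regress over everything, the long one-sided run at the start will control the slope, and my number will shrink with how badly each person first guessed.

So I need an individual boundary. Starting from the ten final trials, I will compute a robust mean error and its 95% confidence interval, then keep admitting one earlier trial until none remain. More stable data should sharpen that mean, while acquisition trials should blur it. The stretch with the tightest interval is my steady state. There I will robustly regress the change in error on the current error, intercept included, and report minus the slope with its interval and trial range.

I must still see a flat trace around zero, and I will be wary of tiny windows. Because pure independent noise scores about one, shuffled steady-state errors will be my benchmark.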